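Optogenetics uses light to test what chosen neurons contribute to behaviour. Control mice get the light but lack the protein that responds to it. Yet illumination just before and during a maze test can erase even their preference for an unfamiliar arm, possibly by distracting them, leaving no room to detect impaired memory.

In general, when the control procedure moves the outcome too, a real effect can disappear from the comparison.

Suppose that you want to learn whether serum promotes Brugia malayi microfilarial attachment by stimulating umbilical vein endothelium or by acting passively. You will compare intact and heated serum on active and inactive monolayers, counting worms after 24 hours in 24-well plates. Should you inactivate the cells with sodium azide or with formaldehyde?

| Role | Maze | Co-culture |
|---|---|---|
| Meant to be absent | Neuronal manipulation | Cell activity |
| Control procedure | Light alone | Fixation |
| Possible side effect | Lost preference | Extra adhesion |

The maze cannot tell us the direction of the error. It is a particular finding that aldehydes can multiply worm binding tenfold or more, though results across laboratories are mixed. Such binding could bury a need for stimulation and make serum's action look passive. The mice must receive light, but you can do without fixative.

Choose azide, which can leave binding near live levels. Find the lowest dose that stops metabolism while sparing coverage, treat for two hours at 37°C, and wash five times with warm PBS. Because inhibition can reverse, verify it after washing and at 24 hours in both sera. Check for the fixation effect in separate wells, interpreted only as a test of altered surfaces.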